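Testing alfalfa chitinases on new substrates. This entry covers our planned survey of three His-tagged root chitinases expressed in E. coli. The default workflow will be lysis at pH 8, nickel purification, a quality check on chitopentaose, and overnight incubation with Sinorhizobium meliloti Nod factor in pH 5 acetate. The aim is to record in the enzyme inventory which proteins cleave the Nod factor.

Pairing pH 8 lysis with a pH 5 assay may hide Nod factor cleavage despite successful chitopentaose digestion.

1. Split one pellet, so that cultures match.
2. Purify half normally and half at pH 7.5, immediately adding glycerol and neutralising that eluate, as works for MtCHIT5b.
3. Assay equal amounts fresh for 12 hours at pH 5 and pH 7, with empty-vector and oligomer controls, to separate preparation from assay effects.
4. Challenge remaining negatives with extra enzyme, different Nod factors and the known hydrolase MtNFH1.
5. Adopt any change that exposes cleavage. Otherwise, keep the default.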